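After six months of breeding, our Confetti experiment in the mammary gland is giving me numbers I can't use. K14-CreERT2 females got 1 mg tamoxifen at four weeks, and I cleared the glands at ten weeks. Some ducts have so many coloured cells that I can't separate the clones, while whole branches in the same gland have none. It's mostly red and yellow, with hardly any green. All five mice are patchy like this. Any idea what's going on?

Most likely you're labelling too densely, and pubertal growth makes it patchy. Ducts present at four weeks keep their label, while new branches inherit many intermingled descendants, or none, from a few end bud progenitors. Scarce green is normal for Confetti.

1. Map existing glands from the nipple outwards. Blank distal branches fit this explanation, whereas blanks only at depth suggest poor clearing, so image from both sides.
2. Pilot 0.05, 0.1 and 0.25 mg, checking after three days for roughly one labelled cell per end bud or fewer.
3. Include oil-only mice to exclude leakiness.

Even single pubertal clones scatter along ducts, so induce in adults if you need compact ones. Your five mice may still yield clone data from the rare green cells, plus labelled fractions per branch.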